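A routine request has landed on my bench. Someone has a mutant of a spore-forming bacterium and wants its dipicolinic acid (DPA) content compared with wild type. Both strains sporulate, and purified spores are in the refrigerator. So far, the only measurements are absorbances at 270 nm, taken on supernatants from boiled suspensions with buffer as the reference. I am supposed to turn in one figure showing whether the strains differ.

What would these samples have read if nobody had boiled them? Without that number, I can't interpret the data. Many cell components absorb at 270 nm, and a mutant with hardly any DPA may read higher than wild type before heating, then barely move. The two could finish level for entirely different reasons, however good the replicates look.

This has been seen in DPA-less Clostridium difficile, though its cause and its reach across species are unclear. Unless these strains and this purification have already been validated against a specific assay, I should work as follows.

First, I obtain about three independent spore crops per strain and establish how many spores an OD600 unit represents in each.

Second, and most important, I pair the samples within each crop, because one crop's background cannot stand in for another's. Both tubes receive about 2 × 10^7 spores in 1 ml. They spend an hour either boiling or at 37°C, and then I spin out the spores.

Third, I measure A270 in both liquids and subtract unboiled from boiled. The figure will show the raw values as well.

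Fourth, I verify with terbium. Each liquid is diluted, 10 µl into 115 µl of Tris-buffered saline, once with 800 µM terbium chloride and once without. Fluorescence is read after 15 minutes at 270 nm excitation and 545 nm emission.

Fifth, I convert to concentrations on the linear part of a DPA curve made in that buffer, avoiding phosphate because it can lower the signal. Content per spore is the boiled-minus-unboiled concentration multiplied by extract volume and divided by spore count.

Finally, I spike an extract with DPA. Good recovery lets me favor terbium in any disagreement. If unboiled samples fluoresce strongly with terbium, I investigate leakage or premature germination. Before calling the mutant normal, I also check wet-heat resistance and density.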